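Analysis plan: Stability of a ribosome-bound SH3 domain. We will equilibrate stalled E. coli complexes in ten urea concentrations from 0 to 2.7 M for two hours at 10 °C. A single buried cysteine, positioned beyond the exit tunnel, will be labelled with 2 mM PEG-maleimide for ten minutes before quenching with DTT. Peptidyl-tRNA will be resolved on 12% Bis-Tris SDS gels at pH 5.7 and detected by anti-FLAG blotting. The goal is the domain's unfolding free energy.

Band assignment will precede densitometry, because intermediate urea can make peptidyl-tRNA run lower despite SDS, escaping fixed-height boxes. As this is documented for just one protein system, we will map positions using a series without PEG-maleimide. Portions digested with RNase A after incubation will run alongside. If these are level, any dip will be attributed to the attached tRNA and will not count as unfolding or cleavage. Otherwise, we will investigate incomplete digestion, proteolysis and gel distortion. Labelled fractions for the stability fit will come from boxes positioned separately in every lane.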